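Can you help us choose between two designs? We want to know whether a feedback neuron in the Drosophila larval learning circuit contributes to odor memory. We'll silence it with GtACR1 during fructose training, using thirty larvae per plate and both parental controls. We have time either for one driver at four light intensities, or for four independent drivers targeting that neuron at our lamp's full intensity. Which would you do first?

Your second design looks like four independent tests, but all four share one choice, which is to perturb as hard as possible. Tests that share a setting can share a blind spot. If an effect exists only at moderate strength, as can happen in nonlinear systems, they may all miss it, and their agreement makes the miss persuasive.

Your shared setting is the lamp. In the adult mushroom body, silencing certain neurons changes learning under dim light but has no detectable effect under the brightest. Only a couple of cell types support this, with no established explanation, so I can only suspect it in larvae. But if it applies, four negative drivers could convince you to abandon a neuron that matters.

I'd start with the intensity series on your cleanest driver, because more light doesn't guarantee more phenotype, and a negative at full intensity would send you back to lower doses anyway. Use 1, 5, 20 and 100 percent, keeping the top dose because some neurons do respond there. Measure irradiance at the plate, illuminate only during training, and include both parental controls and a crawling check at each level. Compare genotypes within each dose, with correction for multiple comparisons, and test the interaction before claiming that doses differ. If one works, repeat it in fresh larvae. Then bring in a second driver to confirm specificity, and give it its own titration.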